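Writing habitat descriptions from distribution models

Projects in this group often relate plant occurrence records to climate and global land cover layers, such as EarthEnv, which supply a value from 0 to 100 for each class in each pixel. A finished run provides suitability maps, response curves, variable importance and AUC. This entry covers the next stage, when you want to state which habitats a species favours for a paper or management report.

Do not treat consensus scores as percentage cover. They combine cover with agreement among source maps, so apparent avoidance can come from uncertain classification. Steps 2 and 3 are the decisive ones.

1. List the response direction for every important class, with all species in one table. Declines across contrasting classes with no increases are a warning, because disagreement divides a pixel's score among classes.

2. Build a certainty raster, C = max(p1, ..., pK), from the class scores. Exclude open water but restore any land classes removed during variable selection. Otherwise, pixels confidently assigned to an omitted class will look uncertain.

3. Display C alongside suitability, and compare its distribution at presences and background points. This shows whether the model favours ambiguous pixels. Judge relative to the background, as no cutoff has been established. Inspect rugged and cloudy regions carefully, because their source maps tend to be less reliable.

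4. Where suitable sites have low C, report that association and withhold statements about preference, avoidance or edges. True mosaics, inadequate class definitions and misclassification all give this pattern. High C at presences, together with a positive response to a plausible class, is more reassuring.

5. Consult field records or independent, finer imagery before choosing an explanation. Diversity indices derived from the same layers cannot decide the matter, because both mixture and disagreement increase them.

6. Run a climate-only model and another that replaces land cover with quantitative vegetation measures. Compare predicted area and map overlap as well as AUC, since equally accurate-looking models can draw different maps. Neither AUC nor importance proves ecological meaning. The substitutes are unproven too, and satellite productivity may partly repeat the climate data.

Support for this check rests on map comparisons without ground validation, so the size of the bias is unknown and some edge associations may be real. Step 5 is how you find out for your species. Skip the check for validated fractional cover products, where a low maximum means actual mixture.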